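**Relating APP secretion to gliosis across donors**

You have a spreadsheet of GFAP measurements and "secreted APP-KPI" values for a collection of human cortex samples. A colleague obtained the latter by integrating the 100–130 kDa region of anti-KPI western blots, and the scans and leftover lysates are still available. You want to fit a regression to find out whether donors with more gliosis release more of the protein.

Such values arise by adding everything the antibody binds in that region. This can include a band near 100 kDa, possibly immature APP or APLP2, that sAPPα and sAPPβ antibodies both miss. If it varies with gliosis, it distorts your slope.

Before fitting, co-probe leftover lysate with anti-KPI and cleavage-specific anti-sAPPα. Remeasure the scans using only the KPI band that coincides with the upper sAPPα band. Rename the column "APP-KPI immunoreactivity", since full-length APP may still contribute. For a regression about release, use the upper bands from cleavage-specific sAPPα and sAPPβ blots.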